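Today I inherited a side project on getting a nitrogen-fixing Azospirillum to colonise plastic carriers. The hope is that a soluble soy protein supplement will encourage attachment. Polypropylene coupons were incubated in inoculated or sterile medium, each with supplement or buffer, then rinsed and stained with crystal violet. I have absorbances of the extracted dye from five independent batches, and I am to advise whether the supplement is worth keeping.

Most people would start by subtracting the sterile supplemented coupons from the inoculated supplemented ones. That works only if soy protein contributes equal colour to both. Protein can stain more heavily when bacteria are absent, so I could erase a real benefit or even conclude that the supplement prevents attachment. I don't know whether soy on polypropylene does this.

I will therefore look at the four raw means first. Sterile supplemented coupons that are clearly darker than their inoculated partners would rule out that subtraction, though paler ones would not validate it.

Both inoculated groups get the sterile buffer coupons as their blank. I'll test their difference, D, supplement minus buffer, across batches. Beside it I'll show I, the extra staining that supplement causes on sterile coupons.

Since we hope for an increase, I must remember that this shared blank can flatter the supplement. Assuming cultures keep between none and all of I, the real gain is between D − I and D, give or take sampling error. If D is positive but below I, I'll count attached cells before recommending anything.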